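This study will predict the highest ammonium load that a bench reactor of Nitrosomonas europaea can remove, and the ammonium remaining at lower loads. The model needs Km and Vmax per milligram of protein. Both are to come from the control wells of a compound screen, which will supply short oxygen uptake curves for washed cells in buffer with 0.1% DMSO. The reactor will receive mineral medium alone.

Model inputs will be verified before any load is calculated. In such assays, 0.1% DMSO lowers apparent Vmax and Km by about a third, so the controls would understate reactor capacity by a similar fraction. Good fits and correct rates at low ammonium would not expose this, because Vmax/Km barely moves. Since results vary among laboratories, we will measure the shift in our own cells.

1. We will set the error that the model can tolerate in each parameter.
2. We will divide independent cultures between buffer with and without DMSO, matching pH and temperature, and run ammonium curves to saturation.
3. We will fit every curve and calculate separate confidence intervals for the changes in Km and Vmax, adding cultures if these are too wide to judge.

No fixed correction will be applied. Predictions will use v = Vmax × S/(Km + S), where S is the ammonium concentration. Screen controls will supply the parameters only if both intervals lie within tolerance. Otherwise, the solvent-free curves will supply them.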